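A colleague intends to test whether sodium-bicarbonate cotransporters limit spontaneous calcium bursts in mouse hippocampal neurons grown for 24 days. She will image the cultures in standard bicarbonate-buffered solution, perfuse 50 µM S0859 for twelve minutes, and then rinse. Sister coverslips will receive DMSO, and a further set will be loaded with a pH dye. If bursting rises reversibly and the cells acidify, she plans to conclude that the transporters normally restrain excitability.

The conclusion would not follow, even if every result came out as she hopes. At this concentration S0859 eliminates spontaneous GABA-A currents in mature hippocampal cultures. The block is postsynaptic and sets in after 2–4 minutes, well inside her imaging window. She would be watching a network deprived of fast inhibition, which could account for extra bursts by itself.

Her controls leave that possibility open. DMSO and rinsing connect the change to the compound without saying how it acted. Acidification is compatible with transport inhibition and GABA-A block occurring side by side.

I recommend the following revision.

1. She should remove 50 µM S0859 from the burst experiment.
2. She should compare bursting in neurons lacking the NBCe1 isoform with bursting in neurons from wild-type littermates. Both cultures should come from embryos, because the knockout animals die early. The knockout neurons retain responses to the GABA-A agonist isoguvacine, which makes this a workable approach.
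3. She should interpret the genotypes with care. Deletion alters phosphorylation of the chloride transporter KCC2, although resting pH resembles wild type. It also spares the other isoforms, so unchanged bursting would not show that the whole family is irrelevant.
4. If she wants drug data at a lower concentration, where the block is not established, she should first patch neurons of the same age in 1 µM tetrodotoxin. She should deliver 30 µM isoguvacine focally, record baseline responses, and keep testing through twelve minutes of the chosen concentration.
5. If those responses drop, she should stop using that treatment as evidence about the transporters. If they are maintained, she can image with it and see whether the effect agrees with the deletion.

Any drug result obtained in the meantime should be described as a change in bursting caused by S0859, with loss of GABA-A signalling not excluded. I would approve the genetic comparison and decline the drug protocol as written.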